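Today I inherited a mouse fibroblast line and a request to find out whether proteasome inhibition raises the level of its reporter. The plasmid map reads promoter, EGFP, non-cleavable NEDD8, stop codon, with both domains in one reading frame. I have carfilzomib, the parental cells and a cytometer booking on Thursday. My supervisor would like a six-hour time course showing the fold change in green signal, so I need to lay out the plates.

I should pair every carfilzomib time point with its own vehicle well and read them all by flow at identical settings. That pairing will separate a drug effect from drift in the cultures.

The construct can stay as it is. The NEDD8 reporter that misleads in mammalian cells has non-cleavable NEDD8 attached directly to GFP's N-terminus. It gives so little light that accumulation goes largely unnoticed, and it needs a spacer and a brightness check against a blot. My map puts EGFP first, with NEDD8 at its C-terminus, and that orientation is not known to lose fluorescence. Ordinary cytometry is appropriate here.

I will stagger the additions so that the zero, two, four and six hour samples are harvested together. After gating for live singlets, I will subtract the mean of similarly treated parental cells from each reporter mean. Fold change will be the corrected drug value divided by the corrected vehicle value. I will record viability as well, since dying cells can add autofluorescence, and repeat the course on three separate days before sending my supervisor the plot.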